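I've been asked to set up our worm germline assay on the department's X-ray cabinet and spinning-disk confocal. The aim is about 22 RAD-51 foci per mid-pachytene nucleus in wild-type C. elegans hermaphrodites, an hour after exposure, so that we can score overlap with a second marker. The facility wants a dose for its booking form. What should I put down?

I could divide 22 by the standard 2.3 breaks per nucleus per Gy and ask for about 10 Gy, but that assumes each predicted break gives a visible focus. With cesium-137 and deconvolved stacks, these nuclei gain around 0.7 foci per Gy across 10 to 30 Gy, and 10 Gy produces only a dozen or so in total.

That figure belongs to a different source and imaging method, and labs don't all get the same result anyway. I need a curve for this cabinet and this microscope.

I'll expose worms to 0, 10 and 30 Gy at 22 to 24 hours past L4, fix after an hour, and stain everything in one batch. Then I'll count mid-pachytene foci in about six gonads per dose, using the spinning disk with 0.2 micrometer steps.

Should my slope land near 0.7, my first try will be (22 − 5) / 0.7, about 24 Gy. If it lands elsewhere, I'll take the dose where my curve reaches 22. The form gets the three pilot doses today, and I'll book the main run from those counts.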